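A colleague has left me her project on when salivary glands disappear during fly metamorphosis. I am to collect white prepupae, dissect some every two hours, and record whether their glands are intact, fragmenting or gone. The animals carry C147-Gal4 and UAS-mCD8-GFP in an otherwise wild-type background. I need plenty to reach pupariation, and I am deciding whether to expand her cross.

C147 would worry me if it were driving hid, since that combination leaves no living larvae, probably through killing outside the glands. For ablation I would turn to GawB-derived hsp70-Gal4 without heat shock. But these animals express only a membrane marker, and their glands break down naturally after pupariation. Any Gal4 activity elsewhere should merely make other cells green. I'll expand her cross on standard food, time each animal from the white prepupal stage, and score the glands as planned, identifying them by anatomy as well as fluorescence.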